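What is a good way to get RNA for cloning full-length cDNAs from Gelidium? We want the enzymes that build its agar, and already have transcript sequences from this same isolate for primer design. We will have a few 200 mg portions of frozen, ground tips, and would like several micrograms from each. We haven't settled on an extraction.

Best answer: Primer mismatch is the familiar worry in an unusual alga, but sequences from your own isolate dispose of it. The trap is letting a sample's gumminess steer you towards the most laborious purification. If the gum isn't much of an obstacle, speed probably protects long, fragile molecules better than extra cleaning does.

Here the tempting choices are CTAB with lithium chloride, which mainly helps with phenolic-laden browns, or a specialist polysaccharide kit. Either could leave you short of template and blaming the PCR.

Start with quick guanidine lysis and a silica column. Agar-producing reds give around four times the CTAB yield or more this way, generally less degraded, though few species have been examined. An ordinary plant RNA column kit will do. Alternatively, vortex the powder for a minute in 0.5 mL of 8 M guanidine hydrochloride containing 20 mM MES and 20 mM EDTA, spin it clear, and load the supernatant with an equal volume of absolute ethanol. After washing and eluting, look for a 28S/18S ratio of at least 1.0 before making cDNA.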